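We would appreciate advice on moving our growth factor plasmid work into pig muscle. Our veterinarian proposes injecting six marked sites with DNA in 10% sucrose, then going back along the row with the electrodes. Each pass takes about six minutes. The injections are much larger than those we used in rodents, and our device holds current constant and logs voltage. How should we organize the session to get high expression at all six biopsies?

Finish one site at a time, pulsing as soon as the plunger is down. Two passes would leave every depot sitting for six minutes. In mouse muscle, that is long enough for conductance to return to normal even after a large injection, taking the extra field with it. You would probably still see expression, so the loss could easily go unnoticed.

At each site, get a preinjection conductance from current divided by voltage. Have the device armed, with capacity for around twice that voltage, and use electrodes attached to the injector if possible. Inject, pulse in the center of the depot, and keep the gap equally short everywhere. Preinjection conductance over treatment conductance estimates how much you strengthened the field. Where conductance has not dropped, review the timing and look for backflow or poor positioning.

Larger depots in pigs may recover differently, and even the mouse evidence is modest. Start by testing immediate, one-minute and five-minute pulses in separate muscles, measuring conductance and expression. If handling forces a wait, base your current on the conductance found after that wait.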